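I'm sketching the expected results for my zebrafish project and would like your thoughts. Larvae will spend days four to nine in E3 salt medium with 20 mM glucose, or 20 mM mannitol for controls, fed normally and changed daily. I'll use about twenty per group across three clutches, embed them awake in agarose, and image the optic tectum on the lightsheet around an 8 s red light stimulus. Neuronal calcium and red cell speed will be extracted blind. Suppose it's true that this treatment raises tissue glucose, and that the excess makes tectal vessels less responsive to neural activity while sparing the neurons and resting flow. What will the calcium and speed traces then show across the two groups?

The signal begins with red light reaching the retina, which drives tectal neurons and raises their calcium. Larvae of this age see red well, and awake embedding avoids anaesthetic suppression. The lightsheet's excitation beam is also visible and could use up part of the visual response. It would have to nearly saturate the pathway to hide the effect, however, and with a settled baseline and the beam kept off the eyes, it should be a modest background shared by both groups. Since the neurons are spared, the calcium signal passes through intact.

Activity then signals to nearby vessels, which dilate and admit faster flow. This coupling should be functional by day nine, and it is where the supposed defect removes part of the response. Glucose could wash out during mounting, but vascular changes built up over five days are unlikely to reverse within a short session. Mannitol matches the external osmotic load.

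Finally, flow becomes a measured red cell speed. A startle could raise heart rate and add speed unrelated to local coupling, but it would need to dominate the tectal response to conceal the difference. Brief movements are recognisable in the images, and equal resting flow means that baseline normalisation will not manufacture an effect.

The calcium traces should therefore largely overlap, with similar stimulus-locked peaks. Speed should start from similar baselines, rise over several seconds after the calcium response in mannitol controls, and then recover. Glucose-treated larvae should show a smaller rise, or almost none if impairment is severe, giving less speed increase per unit of calcium response.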